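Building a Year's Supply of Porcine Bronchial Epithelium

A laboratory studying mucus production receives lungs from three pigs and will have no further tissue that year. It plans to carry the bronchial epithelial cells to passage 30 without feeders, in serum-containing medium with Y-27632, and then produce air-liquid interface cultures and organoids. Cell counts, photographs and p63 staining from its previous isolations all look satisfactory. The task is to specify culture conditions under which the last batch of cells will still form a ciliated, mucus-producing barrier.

Put the cells at 2% O₂ on the day of isolation and keep them there for the whole expansion. Use a humidified 37 °C incubator with 5% CO₂ and nitrogen as the balance. Grow them on collagen I in 3:1 DMEM:F12 containing 10% serum, standard cFAD supplements and 10 µM Y-27632.

Room air seems appropriate for an airway, but the flask propagates basal cells, whose niche may contain less oxygen than the surface. Cells carried to passage 30 in air look just as healthy, yet their inserts almost always detach within about two weeks and their organoids disintegrate. Lowering oxygen during differentiation comes too late. The mechanism remains unknown.

For differentiation, change to ambient oxygen and retain Y-27632, which helps keep the sheet intact. Plate 200,000 cells/cm², wait two to four days for confluence, and then feed only from beneath.

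The 2% setting rests on limited evidence and may not be optimal. Freeze stocks periodically, and qualify each pig's late-passage cells by three weeks of resistance readings and separate stains for cilia and mucins.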